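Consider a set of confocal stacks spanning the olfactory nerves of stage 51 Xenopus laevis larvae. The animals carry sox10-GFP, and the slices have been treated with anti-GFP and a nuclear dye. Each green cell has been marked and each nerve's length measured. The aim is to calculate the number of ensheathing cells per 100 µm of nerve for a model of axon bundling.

The usual approach equates green cells with ensheathing cells, but this fails when the reporter misses the cells that form the sheath.

Suppose a nerve contains N ensheathing cells. A marker labels a fraction p of them, plus B other cells, so the observed count is C = pN + B. This approximates N only when p is near one and B is small.

For sox10-GFP, C consists of a few round, mostly superficial cells of unknown identity. The fusiform wrapping cells go unlabeled even with anti-GFP, so p is near zero and no dependable correction is possible. Vimentin reveals those cells, roughly 300 per nerve. The procedure follows from these terms.

1. **Raise p by staining for vimentin.** Use a one-hour fixation, 300 µm horizontal slices, and antibody at 1:250 for two nights at 4°C. Counterstain nuclei so that each cell counts once.
2. **Establish that the cells ensheathe.** Deliver fluorescent dextran by nasal electroporation about three days before fixing. In full-thickness stacks resliced at anterior, middle, and posterior positions, stained processes should ring the axons.
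3. **Reduce B.** Exclude the bulb and its radial glia, and accept fusiform, bipolar cells at any depth. Fibronectin identifies a few dozen flat putative fibroblasts in the outer sleeve, which may also contain vimentin. The rare, rounded surface macrophages can be recognized with mpeg1-GFP.
4. **Measure cell extent separately.** A cytoskeletal stain gives incomplete outlines, so use single-cell dextran electroporation if the model needs lengths. Leave superficial sheet-like cells unassigned.
5. **Calculate the density.** For V accepted cells along L micrometers, there are 100 × V / L putative ensheathing cells per 100 µm. Tabulate "sox10-GFP-positive cells" separately.

Neither p nor B is precisely known, and reports from different laboratories are mixed. Check both markers in the same pilot nerves before putting any number into the model.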